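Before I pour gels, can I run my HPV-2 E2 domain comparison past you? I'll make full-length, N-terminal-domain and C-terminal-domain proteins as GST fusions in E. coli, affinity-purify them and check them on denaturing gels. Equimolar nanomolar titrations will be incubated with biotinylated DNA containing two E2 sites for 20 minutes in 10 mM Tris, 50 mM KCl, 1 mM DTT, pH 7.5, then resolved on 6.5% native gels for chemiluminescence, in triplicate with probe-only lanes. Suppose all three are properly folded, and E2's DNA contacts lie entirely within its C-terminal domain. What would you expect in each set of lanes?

E2 binds each palindromic site as a dimer, and its C-terminal domain handles dimerization as well as DNA contact, so that fragment has everything it needs. I do wonder about GST, since it also dimerizes. But it has no appreciable DNA affinity, so it can't make the N-terminal domain bind, and a tag outside a folded binding domain is unlikely to block it. It might alter apparent affinities or add some larger complexes at the top of the titration, without changing which proteins shift the probe. Twenty minutes in 50 mM KCl with DTT should suit nanomolar binding.

So I'd expect a single fast band of free DNA in the probe-only lanes, and the same throughout the N-terminal titration. Full-length E2 and the C-terminal domain should both progressively deplete the free probe, typically giving one shifted band with one site occupied, then a slower band as both fill. The C-terminal complexes should run farther than the corresponding full-length ones, since the fusion dimers are roughly 75 and 140 kDa, respectively.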